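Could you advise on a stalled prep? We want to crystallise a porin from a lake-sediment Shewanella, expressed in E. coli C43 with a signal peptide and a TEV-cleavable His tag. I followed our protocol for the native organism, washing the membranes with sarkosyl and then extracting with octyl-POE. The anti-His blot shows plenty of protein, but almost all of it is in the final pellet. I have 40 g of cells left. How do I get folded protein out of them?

Most people would try more detergents on that pellet, then decide the protein is misfolded. But all those tests share the sarkosyl wash, which can itself leave a recombinant porin insoluble in detergents that would extract it from untreated membranes. Success in Shewanella does not guarantee success in E. coli, so go back to fresh total membranes.

1. Run a pilot, which matters more than anything else here. Give half of a small membrane sample your sarkosyl wash and leave half untreated. Extract portions of each with 1% octyl-POE, 1% SB3-14 or 5% Elugent. Blot equivalent amounts of every supernatant and pellet, including the wash.
2. Test tag cleavage in each promising detergent. SB3-14 can inactivate TEV protease, so good extraction alone is not enough.
3. If direct Elugent extraction does well, homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Rotate overnight at 4 °C.
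4. Spin at 100,000 × g for one hour. Dilute the supernatant fourfold and recirculate it over nickel resin overnight at 4 °C.
5. Wash with buffer containing 0.25% Elugent and 30 mM imidazole, then elute at 250 mM imidazole.
6. Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Pass over nickel again and keep the flow-through.
7. Because Elugent is a mixture, exchange it by gel filtration for a defined detergent such as 0.45% (w/v) C8E4.

The columns remove the inner membrane proteins that sarkosyl would have cleared. Judge folding at the end, from the oligomeric state on gel filtration and the mobility of unheated versus boiled samples.

The evidence for this sarkosyl effect is limited and its mechanism is unknown. If your pilot finds good recovery after the wash, you can keep it.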